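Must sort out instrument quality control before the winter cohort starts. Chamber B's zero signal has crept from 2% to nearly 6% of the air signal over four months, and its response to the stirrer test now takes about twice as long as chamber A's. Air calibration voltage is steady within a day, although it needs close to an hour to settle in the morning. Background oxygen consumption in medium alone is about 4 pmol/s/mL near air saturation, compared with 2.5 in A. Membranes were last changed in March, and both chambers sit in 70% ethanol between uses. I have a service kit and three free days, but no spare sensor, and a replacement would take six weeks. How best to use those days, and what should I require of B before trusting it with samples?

Service B's sensor first, since an aged membrane, spent electrolyte or fouled electrodes best explain the rising zero and slow response.

1. On day one, clean the cathode and anode as the manual directs, renew the electrolyte and membrane, and inspect the seals. Clean the chamber, stopper and stirrer, then polarise overnight in water.
2. On day two, run air and zero calibrations, the stirrer test and a stepped oxygen background. Persistently high background suggests contamination, so retest with fresh medium.
3. On day three, run split samples in both chambers.

I would require a stable zero near 2%, settling and response times close to A's, reproducible background around 2 to 3 pmol/s/mL, and corrected fluxes within 10% without consistent bias.

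If B fails, swap sensors. If the fault follows the sensor, order a replacement immediately and use A meanwhile.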